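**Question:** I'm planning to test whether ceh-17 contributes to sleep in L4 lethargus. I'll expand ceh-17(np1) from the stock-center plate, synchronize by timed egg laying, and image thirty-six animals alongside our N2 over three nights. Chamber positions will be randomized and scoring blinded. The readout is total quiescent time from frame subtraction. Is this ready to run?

**Best answer:** Your two groups come from separately kept lineages, and you're treating them as differing at one gene. Strains pick up and retain other changes, whose effects then get booked to the intended manipulation. Blinding and replication leave that bias intact. Mouse researchers face it with Vgat-FlpO, a line for targeting inhibitory neurons: operated carriers can have seizures even when no neurons are deliberately killed, for uncertain reasons, which inflates the apparent effect of killing them.

In your strain the error happens to run the other way. You would see roughly normal totals and overlook a real contribution. The stock carries fln-2(ot611), and its quiescence deficit only shows after outcrossing. Whether ot611 itself or another variant does the masking is unsettled.

Before imaging, check fln-2 by sequencing or allele-specific PCR in the mutant, your N2 and any males you'll use. Backcross to verified N2, confirming that np1 stays and ot611 goes. Run the resulting line with both original strains each night.

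Also plot sleep bout duration against the preceding motion bout, and test for an interaction with genotype, accounting for repeated bouts per worm. N2 rests longer after longer activity, and both versions of the mutant are impaired at this.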